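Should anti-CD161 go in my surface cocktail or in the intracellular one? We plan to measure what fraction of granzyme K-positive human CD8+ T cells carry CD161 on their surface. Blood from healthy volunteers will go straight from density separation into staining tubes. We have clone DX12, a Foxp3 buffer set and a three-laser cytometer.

Pairing an identity marker with an internal effector protein calls for a look at what the cells go through first. A treatment used to elicit the effector can also remove the marker, leaving responders misclassified. That happens in cytokine assays using long PMA/ionomycin stimulation: CD161 apparently moves into the cell, and staining after permeabilization is needed to recover some of it.

But that loss requires stimulation, and your cells go directly from isolation to staining. Granzyme K is already stored in their granules, so nothing has to be induced. Surface staining is appropriate for resting cells, and it measures just the pool you asked about.

Put DX12 in the surface cocktail with CD3 and CD8, after the viability dye. Then wash, fix, permeabilize and stain for granzyme K.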